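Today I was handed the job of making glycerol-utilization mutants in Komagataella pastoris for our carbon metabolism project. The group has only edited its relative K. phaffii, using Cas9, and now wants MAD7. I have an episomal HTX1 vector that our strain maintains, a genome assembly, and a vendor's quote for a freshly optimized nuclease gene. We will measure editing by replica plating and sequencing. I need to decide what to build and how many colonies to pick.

I should hold that quote. Copying the Cas9 design would give me human codons plus the SV40 nuclear localization signal, which usually leaves MAD7 nearly ineffective in K. phaffii. The signal from that yeast's Set7 protein generally works far better. The evidence comes from one locus and vector system, though, so in my species it is only a starting point.

First, I will order full-length MAD7 without its stop codon, followed in frame by the Set7 signal and a stop. I will replace SV40 outright, since I have no basis for stacking signals. A separate SV40 version will let me check the ranking here.

Second, I must fix the exact DNA sequence. Human optimizations can differ about fourfold even with Set7, so the vendor's new version is a gamble. I will copy one validated with Set7 and forbid reoptimization. If none is available, I will compare several or use the developer's E. coli-optimized gene. Yeast codons are not automatically better: K. phaffii-optimized MAD7 can fail with Set7 yet work with SV40. Sequence and signal have to be judged together.

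Third, I will use the developer's E. coli scaffold for the ribozyme-flanked guide, though this matters less.

Fourth, I will pilot against GUT1 alongside empty vector, record transformant yields, score 40–70 random colonies for poor glycerol growth, and sequence several. Low editing sends me back to the signal and coding sequence as well as the guide. Scarce transformants would make me suspect toxicity, without proving it.

Fifth, I will use the measured edited fraction p to choose the colony number n, making 1 − (1 − p)^n at least 0.95. At p = 0.3, that means nine colonies.

Other genes may be much harder, so each gets several guides. Where licensing and target sites allow, I will recommend Cas9, which succeeds more often in K. phaffii.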